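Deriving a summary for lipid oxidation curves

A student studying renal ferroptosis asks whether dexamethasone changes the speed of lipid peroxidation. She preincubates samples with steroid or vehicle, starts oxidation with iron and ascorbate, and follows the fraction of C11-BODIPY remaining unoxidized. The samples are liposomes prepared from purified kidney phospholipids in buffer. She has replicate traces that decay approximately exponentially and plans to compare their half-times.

The fraction remaining reflects the entire history of the loss rate: S(t) = exp(−∫k dt). Hence R = S(steroid)/S(vehicle) can cross 1 only if the rate difference changes sign. In tubular cells, that may happen when receptor-dependent ferritin induction restricts iron enough to outweigh glutathione depletion. Liposomes have no receptor, glutathione or protein synthesis, so this competition cannot occur. With constant rates, ln R = [k(vehicle) − k(steroid)]t, which keeps one sign. She should therefore fit each trace, calculate its half-time as ln(2)/k, and compare groups as planned.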